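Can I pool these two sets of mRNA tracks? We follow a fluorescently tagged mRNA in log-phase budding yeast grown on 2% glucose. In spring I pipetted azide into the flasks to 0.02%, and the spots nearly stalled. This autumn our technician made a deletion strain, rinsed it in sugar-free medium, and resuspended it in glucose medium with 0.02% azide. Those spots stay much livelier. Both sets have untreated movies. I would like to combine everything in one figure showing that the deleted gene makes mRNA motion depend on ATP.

That figure would credit the gene with a difference that handling alone can produce. Azide added straight to a growing culture cuts mRNP diffusion by roughly two thirds, whereas the same dose after a sugar-free wash cuts it by about a third. Direct addition acidifies the cytosol more, which may explain the gap.

Rerun both strains side by side with one delivery. To approximate starvation's ATP drop, wash five times in sugar-free medium with one- to two-minute spins, resuspend in 2% glucose medium with 0.02% azide, and image after 30 minutes. Include untreated, starved and washed-then-refed cells at the same medium pH. Add directly dosed cultures to connect with your spring data.

Report slowing as 1 − K(treated)/K(untreated), where K is the diffusion coefficient. Measure ATP by luciferase, cytosolic pH with calibrated pHluorin, and cell volume. Then titrate potassium sorbate to the same cytosolic pH. If that reproduces the slowing, you do not need ATP loss to explain it.

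The evidence covers few particles, so check the gap's size for your own mRNA.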